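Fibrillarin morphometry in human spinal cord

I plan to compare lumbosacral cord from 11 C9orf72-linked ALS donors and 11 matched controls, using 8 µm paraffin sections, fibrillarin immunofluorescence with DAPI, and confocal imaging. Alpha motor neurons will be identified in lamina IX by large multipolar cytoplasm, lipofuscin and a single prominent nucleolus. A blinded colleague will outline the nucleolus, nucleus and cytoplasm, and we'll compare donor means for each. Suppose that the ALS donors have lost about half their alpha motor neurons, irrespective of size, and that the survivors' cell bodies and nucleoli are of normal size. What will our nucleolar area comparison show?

Your measurement is the area of fibrillarin staining in the cells you accept as alpha motor neurons. Losing half of those cells irrespective of size leaves their size distribution unchanged, so an apparent difference would have to come from which cells you select or how you outline them.

The main candidate is that spared gamma motor neurons or interneurons make up more of the ALS sample. As a rough illustration, if they were 10% of accepted control cells, halving the alpha population would raise them to 18%. Even with nucleoli 40% smaller, they would lower the ALS mean by only about 3%. A substantial false reduction would require heavy misclassification, which is unlikely when you require large multipolar cells and the surviving alpha neurons remain normal in size.

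Lipofuscin autofluorescence could also be mistaken for staining, but it is cytoplasmic, and DAPI lets your colleague confine the outline to the nucleus. Sectioning will clip some nucleoli, but equally sized nucleoli will be clipped similarly in both groups.

You should therefore find essentially the same mean nucleolar area in ALS donors and controls, most likely with no significant difference, and similar cell-body areas too. The disease will show up as about half as many eligible neurons per section, making the ALS donor means somewhat less precise. Report the confidence interval for the area difference alongside those counts.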